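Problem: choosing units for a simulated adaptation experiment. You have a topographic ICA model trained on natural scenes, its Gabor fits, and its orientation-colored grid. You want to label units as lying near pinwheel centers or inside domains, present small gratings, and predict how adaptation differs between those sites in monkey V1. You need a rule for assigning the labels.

First establish that the domains exist in visual space. This grid is only locally retinotopic, so one small grating can fall on several distant clusters with conflicting preferences. Plot well-fitted units at their Gabor centers, colored by orientation and unsmoothed. Test whether each orientation class clusters more than it does after shuffling orientations among those centers, and confirm that planted domains are detectable. Assign labels only if clustering remains. Expect a salt-and-pepper mixture instead, in which case base your monkey predictions on a model with verified smooth global retinotopy.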